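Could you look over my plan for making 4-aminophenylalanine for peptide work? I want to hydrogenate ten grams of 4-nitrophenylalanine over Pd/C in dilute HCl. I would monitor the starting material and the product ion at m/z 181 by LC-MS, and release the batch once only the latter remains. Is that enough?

Watching only those ions could pass a chlorinated mixture as pure. Pd/C in HCl buffer gives monochlorinated amine from 7′-nitronaltrindole, although whether your substrate behaves similarly is uncertain.

First, fully reduce two small, chloride-free samples over Pd/C, one in HCl and one in acetic acid. Inspect full positive-ion scans for a separate peak at m/z 215/217 in a 3:1 ratio. If it appears in both, investigate your precursor and stray chloride. If it appears in neither, continue and recheck the large batch. If it appears with HCl alone, switch to acetic acid.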